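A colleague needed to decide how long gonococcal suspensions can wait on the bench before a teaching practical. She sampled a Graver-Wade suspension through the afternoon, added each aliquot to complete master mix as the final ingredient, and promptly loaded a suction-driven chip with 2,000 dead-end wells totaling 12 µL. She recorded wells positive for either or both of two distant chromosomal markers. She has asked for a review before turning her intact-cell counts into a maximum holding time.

These counts cannot yet support a holding time, because they confound damage on the bench with damage in the reaction tube. PCR reagents can lyse gonococci. DNA that escapes before partitioning spreads across the chip, reducing double positives and adding singles, although some long fragments still pass for cells. Adding the bacteria last made their exposure shorter without removing it.

The essential correction is to put the bacteria in the wells before they touch any reagent. Both markers then stay in one well even if the cell breaks. She should repeat the time course as follows.

1. Confirm that the chip accepts a second addition without washing out the first. Otherwise, she must change chips or validate premixing by varying the time spent in mix.
2. Prepare 8 µL of cell-free reagents per chip, including 5 µL of 2x master mix.
3. At each time point, dilute the suspension in fresh Graver-Wade to roughly 250 colony-forming units per 2.5 µL.
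4. Load that 2.5 µL alone, then the reagents, then immediately the oil.
5. Cycle, beginning with 10 minutes at 95°C.
6. Calculate cells per well as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each marker and q0 is the fraction negative for both. Multiply by the well count and dilution factor, and divide by the suspension volume in those wells.

She should check fresh culture against plate counts over several dilutions. Supernatant from 15 minutes at 1,000 × g should show few doubles and about as many singles as the whole suspension. Autolysis explains some background, but extra singles in the suspension point to handling damage. Since the numerical benefit over very fast premixing is not established, one aliquot should also be run her original way.

She can then choose the longest wait that keeps the count within the practical's tolerance.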